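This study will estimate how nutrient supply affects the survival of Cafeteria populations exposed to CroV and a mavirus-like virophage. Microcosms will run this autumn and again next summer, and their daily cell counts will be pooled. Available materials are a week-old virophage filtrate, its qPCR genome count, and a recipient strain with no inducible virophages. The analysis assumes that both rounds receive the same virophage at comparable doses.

Genome counts do not measure infectivity, which free mavirus-like particles reportedly lose on freezing. Thawed filtrate could therefore make protection seem to vanish next summer. We will instead supply both rounds from one cryopreserved carrier clone.

Recipient cells will receive filtrate passed twice through 0.22 µm filters, without CroV. After a week of passaging, a culture whose washed cells average 0.1–0.3 polymerase B copies per genome will be cloned at 0.3 cells per well. Positive clones and unmodified recipients will be frozen.

Before each round, we will induce regrown carriers with CroV at a multiplicity of 0.01–0.1. The filtered harvest will be amplified once in unmodified recipients, with CroV at 0.1 and virophage at no more than 0.01 to avoid inhibiting CroV. Inoculum will be refiltered, refrigerated, dosed by DNase-resistant genomes, and used within two weeks.

Freezing damage and long-term recovery are both poorly documented, so we will test a vial beforehand. Survival will be modeled against nutrient supply, with round as a block, only if both inocula match in sequence and show CroV-dependent multiplication.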